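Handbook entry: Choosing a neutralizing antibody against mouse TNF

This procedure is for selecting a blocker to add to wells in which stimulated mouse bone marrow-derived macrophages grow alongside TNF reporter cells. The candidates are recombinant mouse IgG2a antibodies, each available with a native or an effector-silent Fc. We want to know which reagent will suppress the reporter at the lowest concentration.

Most people would first titrate against recombinant TNF. That can mislead when the producers carry Fcγ receptors, as macrophages do. Wild-type and silenced anti-IL-23 antibodies match on premixed cytokine, yet the wild type is about 5 to 20 times more potent alongside CD64-positive THP-1 producers. Mouse TNF may or may not follow suit.

1. Pair each native antibody with its silenced version, so that only the Fc differs.
2. Titrate the pairs in macrophage-reporter co-culture and premixed with macrophage-conditioned medium. This shows whether a difference requires the producers.
3. Use one reporter line throughout and one plate per pair, so that assay variation cannot pass for an Fc effect.
4. Include an isotype control to reveal nonspecific inhibition.
5. Dilute widely enough to reach both plateaus, since either version's IC50 may move between assays.
6. Divide the silenced IC50 by the native IC50 in each assay to measure the gap.

If the versions separate only in co-culture, choose from the co-culture ranking, in the Fc format you will use. Otherwise, choose from the premix ranking.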